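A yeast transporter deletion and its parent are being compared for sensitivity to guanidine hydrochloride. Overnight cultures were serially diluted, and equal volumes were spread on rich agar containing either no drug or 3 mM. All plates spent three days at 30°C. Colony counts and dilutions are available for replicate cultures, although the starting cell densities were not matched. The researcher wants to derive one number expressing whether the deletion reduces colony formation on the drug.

The incubation temperature, 30°C, makes the parent a usable reference. Near 22°C, 3 mM guanidine can prevent diluted wild-type cells from forming colonies, and a lower dose may be needed before strains can be compared. At 30°C it barely affects wild type, so ordinary normalization applies.

Let N be the culture's cell concentration, v the volume plated, d the fraction remaining after dilution, and p the probability that a cell forms a colony without drug. The expected untreated count is C0 = N × v × d0 × p.

If guanidine multiplies that probability by E, the expected treated count is C1 = N × v × d1 × p × E.

Dividing cancels starting density, volume and baseline viability, leaving E = (C1/d1) / (C0/d0).

The required number is R = E(deletion) / E(parent). Its denominator should be close to one here. Calculate R for each replicate from the existing counts and report the spread. Values consistently below one mean that the deletion makes colony formation more sensitive to guanidine.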